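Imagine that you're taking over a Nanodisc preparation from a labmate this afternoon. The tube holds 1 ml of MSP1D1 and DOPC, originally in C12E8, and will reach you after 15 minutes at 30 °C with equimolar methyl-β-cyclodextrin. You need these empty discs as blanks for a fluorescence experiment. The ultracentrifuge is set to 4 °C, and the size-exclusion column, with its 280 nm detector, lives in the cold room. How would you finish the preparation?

Most of you would spin the sample cold and load it straight onto the cold column, and you would be right.

Remember when temperature causes trouble with these ingredients. It is during assembly, when the cyclodextrin takes up the C12E8 and the scaffold and lipid come together. Do that part cold and you get fewer discs, with a wider spread of sizes, even though DOPC remains fluid. You see it as a low, broad peak that comes off the column early.

Now look at what you are being handed. This tube will have had its 15 minutes at 30 °C, which is just what a millilitre needs. The discs will already have formed. Your job is to separate them from everything else, and 4 °C is a perfectly workable temperature for that.

So leave the equipment as it is. Spin at 100,000 × g for 20 minutes, take the supernatant, and run it through the cold column in buffer without detergent. Follow the absorbance, pool the disc peak, and use it for your blanks.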